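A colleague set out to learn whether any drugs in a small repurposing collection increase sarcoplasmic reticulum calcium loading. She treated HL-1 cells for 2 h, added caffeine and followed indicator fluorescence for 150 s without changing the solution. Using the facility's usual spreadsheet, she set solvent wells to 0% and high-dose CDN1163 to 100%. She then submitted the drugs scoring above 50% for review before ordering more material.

Rescore every well against solvent, with its half-decay alongside. Use 100 × ΔF / mean same-plate solvent ΔF, where ΔF is peak minus baseline, and time the decline from the peak to half of ΔF.

The spreadsheet assumes that CDN1163 only fills stores. It can also prolong half-decay to tens of seconds, possibly through the Na⁺/Ca²⁺ exchanger, so its peak may set an inflated bar. Confirm this in the control traces, as the evidence is limited. Reconsider rejected drugs with raised peaks and normal decay, and mark slow-decaying hits as confounded.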